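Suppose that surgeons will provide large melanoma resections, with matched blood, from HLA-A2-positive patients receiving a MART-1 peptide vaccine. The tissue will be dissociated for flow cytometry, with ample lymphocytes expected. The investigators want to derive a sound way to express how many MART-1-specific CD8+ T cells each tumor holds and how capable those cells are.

The customary measure divides IFN-γ producers by tetramer-positive cells, which wrongly takes for granted that tetramer sees every specific cell.

Let N be the true number, p the fraction that binds detectable tetramer, and q the fraction that makes detectable IFN-γ. The observed counts are T = pN and G = qN, so G/T = q/p. This equals q only when p is one, and poorer staining raises it without any improvement in function. Two counts cannot determine three unknowns, so N remains unknown. Even T = G does not show that the assays see the same cells.

In B16-F10 tumors of DCT-vaccinated mice, G exceeds T although the responders are impaired. That gap is not established for these patients, but ample cells justify both assays.

Obtain T from a tetramer aliquot and G from a peptide-stimulated aliquot minus its no-peptide control, and report both. Then assess capability with quantities that do not involve T: compare tumor and blood responders for IFN-γ intensity, TNF-α, CD107a and sensitivity across tenfold peptide dilutions.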